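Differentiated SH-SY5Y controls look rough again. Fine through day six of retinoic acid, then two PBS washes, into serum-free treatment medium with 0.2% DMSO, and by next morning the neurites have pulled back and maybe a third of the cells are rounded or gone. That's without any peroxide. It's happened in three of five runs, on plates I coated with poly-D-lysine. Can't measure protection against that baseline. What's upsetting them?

My best bet is that the washes are loosening the cells and abrupt serum withdrawal is finishing them off. In order, I'd suspect:

1. Wash damage. Neurites lift easily, especially in calcium-free PBS. Replace the washes with two or three gentle partial exchanges of warm medium, never leaving the wells dry.
2. Loss of trophic support. Keep 1% serum and 10 µM retinoic acid in the treatment medium. If you differentiate in 10% serum, step down over several days.
3. Variable coating, which would fit the intermittent failures. Use 50 to 100 µg/mL poly-D-lysine and rinse three times with water, since free polymer is toxic. Adding laminin at 5 to 10 µg/mL helps anchor neurites.

DMSO at 0.2% is less likely, but use 0.1% if you can.

On one plate, compare PBS washes with partial exchanges, each going into serum-free or 1% serum medium. Include untouched wells with and without DMSO, and photograph before the change, straight afterwards and next morning. Immediate loss points to handling or coating, while overnight retraction rescued by serum points to withdrawal.

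If you must go serum-free, try Neurobasal with antioxidant-free B-27, and if cells still lift, try precoated plates. Once the controls hold, repeat your peroxide dose curve, because serum and pyruvate both consume peroxide.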